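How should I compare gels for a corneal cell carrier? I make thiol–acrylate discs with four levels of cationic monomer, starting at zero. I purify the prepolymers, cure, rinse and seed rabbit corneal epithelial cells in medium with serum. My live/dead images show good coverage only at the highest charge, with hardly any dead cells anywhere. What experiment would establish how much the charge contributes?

Cell density on a gel reflects both the network and whatever casting left inside it. Unbound polymer or solvent may hinder attachment even when the prepolymers were purified, and strong charge can compensate. Rinsed gels can therefore show a tenfold charge advantage that disappears once the finished discs are purified. Your low dead counts don't exclude this, because unattached cells wash away.

1. Divide every formulation, especially the neutral one, into rinse-only and dialyzed groups. Stagger casting so that all are seeded together.
2. Dialyze the cured discs for several days in a large excess of water, changed daily. This is the essential step. The minimum time is unknown, so extend it until neutral counts plateau.
3. Disinfect the dialyzed discs in 70% ethanol for one hour. Treat an extra undialyzed set too, since ethanol may itself extract residues.
4. Wash everything three times in sterile PBS, then equilibrate in medium for one hour at 37°C.
5. Seed alongside tissue culture plastic. Count after a few hours to assess attachment. On days 3 and 7, measure live density, spread area and circularity (4π × area/perimeter²). Cells on weakly charged gels may stay round even when numbers recover.
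6. Divide cationic density by neutral density within each treatment. Test the charge-by-purification interaction by two-way ANOVA on biological replicates.
7. Recheck stiffness and swelling in PBS, because ester crosslinks can hydrolyze.

If the ratio approaches one because the neutral gels improve, your cells don't require a cationic network. Without the comparison, you can claim a charge effect only for gels as prepared.

The evidence for this is narrow, and no leachable has been identified. Corneal cells may still need adhesive motifs, particularly without serum, so let your own dialyzed neutral discs guide you.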